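How negative is a negative control? In one method of tracing brain circuits, only neurons containing Cre recombinase should make the receptor that admits the tracer. Others make a trace of it, apparently too little for its tag to show, and become labelled. They inflate the count of local connections.

Engineered T7 promoters in bacteria also keep working when saturated with repressor, possibly because polymerase gets in just after DNA replication. The leak rises with promoter strength and polymerase supply, so one assumed background can't serve every design.

In both cases, something nominally shut retains an output that has to be measured where it is used.

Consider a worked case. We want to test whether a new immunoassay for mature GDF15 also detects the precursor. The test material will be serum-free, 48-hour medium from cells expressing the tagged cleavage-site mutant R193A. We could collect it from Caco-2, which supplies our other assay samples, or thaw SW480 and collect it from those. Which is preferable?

The material counts as free of product only because production has been disabled, and a sensitive detector will report whatever is still made. The mutation corresponds to the Cre requirement or the repressor, and residual mature protein to the leak. Its signal would be misread as cross-reaction, and a selective assay might be discarded.

Which host escapes is a fact about GDF15 that no analogy supplies. R193A resists processing in SW480, whereas Caco-2 still forms mature-sized protein. A second convertase motif at residues 209–212 is a possible, untested reason. Cutting there would remove under 2 kDa, so the product could pass for normal.

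Use SW480. Before calling any such mutant uncleavable, scan its whole precursor for backup motifs and validate it in the producing line. Here, blot reduced medium from empty vector, wild type and mutant, and accept the mutant batch only if its 12–15 kDa band is negligible.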